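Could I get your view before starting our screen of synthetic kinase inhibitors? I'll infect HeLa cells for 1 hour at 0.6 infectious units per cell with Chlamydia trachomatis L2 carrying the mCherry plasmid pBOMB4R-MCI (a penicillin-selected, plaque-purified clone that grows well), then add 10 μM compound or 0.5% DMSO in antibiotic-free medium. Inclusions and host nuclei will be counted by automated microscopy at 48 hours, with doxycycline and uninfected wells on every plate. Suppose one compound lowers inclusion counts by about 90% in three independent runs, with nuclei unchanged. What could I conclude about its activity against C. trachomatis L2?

I start with what an inclusion count relies on. The assay was established with untransformed chlamydiae in cells such as HeLa, and it needs bacteria that infect normally and form a visible inclusion in each productively infected cell. A well-growing, plaque-purified L2 transformant should do that, and 0.6 infectious units per cell gives a sensible counting range.

Could the plasmid change susceptibility? It is built on the native L2 plasmid, and its selectable marker is a beta-lactamase. That would matter for beta-lactams, but I see no reason for it to affect ordinary kinase inhibitors. Making mCherry has some cost, yet that burden would have to turn an inactive compound into a 90% inhibitor, which seems unlikely in a clone that grows well. With no penicillin in the medium, there is also no selection drug for the compound to interact with.

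I also wonder whether the signal could disappear while the bacteria keep growing. These vectors are generally stable over a single cycle without selection, and an inclusion would have to lose most of its fluorescence to be missed. Compound-induced plasmid loss or quenching on that scale is a much less likely explanation than poor growth. Inclusions that stay too small to count would themselves reflect inhibition. As for host toxicity, unchanged nuclear counts exclude the extensive cell loss needed to explain a tenfold drop.

I would conclude that at 10 μM the compound strongly and reproducibly inhibits L2 inclusion development in HeLa cells without overt host cell loss, and I would expect the same in wild-type L2. Since it is added after the infection hour, it most likely acts after entry. The screen doesn't tell me whether the target is bacterial or host, whether it is a kinase, or whether the bacteria are killed or merely arrested. I would follow up with a dose response, washout and infectious progeny titration.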